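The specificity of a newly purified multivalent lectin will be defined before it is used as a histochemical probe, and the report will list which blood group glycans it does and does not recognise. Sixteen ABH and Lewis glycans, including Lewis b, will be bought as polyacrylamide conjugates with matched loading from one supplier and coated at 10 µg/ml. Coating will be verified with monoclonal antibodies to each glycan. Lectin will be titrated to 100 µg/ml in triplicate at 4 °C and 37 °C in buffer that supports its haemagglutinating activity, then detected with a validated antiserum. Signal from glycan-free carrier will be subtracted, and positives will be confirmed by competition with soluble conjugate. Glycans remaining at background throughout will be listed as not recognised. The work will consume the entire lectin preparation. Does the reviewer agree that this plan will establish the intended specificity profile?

A positive in this assay will be easy for me to believe. Subtracting bare carrier removes binding to polyacrylamide, and competition with soluble conjugate shows that the signal is not peculiar to the coated surface. The negatives carry more risk, because each becomes a statement that the lectin does not recognise a glycan.

Most ordinary causes of a false negative are covered. The monoclonal antibodies will expose failed coating, the buffer supports activity, and the antiserum is validated. Titrating to 100 µg/ml at two temperatures gives weak interactions a fair chance, so I see little to gain from more lectin or more replicates.

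But what do all sixteen tests have in common? Every glycan sits on the same polymer at the same loading, probably through the same short spacer. A multivalent lectin often binds weakly at each site and survives washing only when several sites engage together, which depends on glycan spacing. Its pocket may also need the sugar held clear of the backbone, or extended by inner residues that a minimal synthetic determinant lacks. An antibody has different geometry, so its binding shows that the glycan is present without showing that this lectin can use it. Raising the concentration cannot be relied on to overcome that.

Lewis b, for example, could therefore stay at background in every well and still be bound on a mucin or glycolipid. The report would exclude it, and someone would later attribute tissue staining to the wrong antigen. I cannot tell whether this will happen, but the plan would not reveal it, and no lectin would remain for checking.

I do not agree that the plan establishes the negative half of the profile. I would trim the titration to reserve enough lectin to retest the negatives in a second presentation, as extended glycans densely coupled to albumin. Anything still at background I would report as showing no detectable binding in those two formats, which is as far as the evidence would reach.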